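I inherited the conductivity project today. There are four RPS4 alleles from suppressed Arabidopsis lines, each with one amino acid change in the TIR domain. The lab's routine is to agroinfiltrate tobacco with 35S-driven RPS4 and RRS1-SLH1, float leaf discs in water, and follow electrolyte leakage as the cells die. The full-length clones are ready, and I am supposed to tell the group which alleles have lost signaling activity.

The meter will give me finer numbers than visual scoring, but it measures the same overexpressed pair, and that pair can kill cells despite a TIR defect. Excess protein might compensate, or the complex might signal differently from the free domain. Either way, a normal leakage curve cannot clear an allele.

I therefore need four more clones, with each change in RPS4 residues 1–250 fused to a C-terminal GFP. These go into leaves with no partner or effector. I will take discs from wild-type fragment and GFP-only patches on the same leaves, run the full-length pairs in parallel, and collect immunoblot samples for both sets while the tissue is intact.

My rule will be that reproducibly lower leakage in either set, with normal protein levels, means impairment. If only the fragment is weak, I will record a TIR signaling defect that the pair missed. I cannot be sure that every such defect matters to the plant, so I will include a neutral variant if we have one and check those alleles by crossing.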